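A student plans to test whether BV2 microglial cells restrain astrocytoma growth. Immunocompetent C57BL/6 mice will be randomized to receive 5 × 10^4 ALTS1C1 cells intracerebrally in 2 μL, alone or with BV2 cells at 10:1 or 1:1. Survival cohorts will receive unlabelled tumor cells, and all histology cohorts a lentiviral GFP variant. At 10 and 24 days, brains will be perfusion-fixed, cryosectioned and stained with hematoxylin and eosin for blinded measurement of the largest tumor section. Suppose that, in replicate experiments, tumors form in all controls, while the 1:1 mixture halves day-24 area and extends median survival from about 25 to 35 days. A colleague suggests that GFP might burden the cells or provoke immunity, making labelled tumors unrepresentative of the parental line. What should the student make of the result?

I start with what the measurements respond to. H&E shows a cellular mass regardless of fluorescence, so losing GFP expression cannot hide tumor. GFP could slow growth or attract immunity, but both histology arms carry it, and every control forms a tumor. To create the difference, it would have to act specifically with BV2, perhaps through enhanced rejection of labelled cells. If that were the whole effect, mice given unlabelled tumors would gain no survival. They gain about ten days, or 40%, with no GFP present.

Could BV2 cells distort the area themselves? They are immortalized and may proliferate, and H&E would not reliably separate them from astrocytoma. But their presence would add area, masking restraint, and the tumor cell dose is the same in each arm.

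I would therefore accept that BV2 co-injection at 1:1 restrains ALTS1C1 growth and prolongs survival in this model. GFP might alter the exact size of the histological effect, but it cannot explain the agreement with the unlabelled cohorts, so the experiment needs no repeating on that account. The claim should stay with this transformed BV2 line, since the result establishes neither the mechanism nor how resident microglia behave.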